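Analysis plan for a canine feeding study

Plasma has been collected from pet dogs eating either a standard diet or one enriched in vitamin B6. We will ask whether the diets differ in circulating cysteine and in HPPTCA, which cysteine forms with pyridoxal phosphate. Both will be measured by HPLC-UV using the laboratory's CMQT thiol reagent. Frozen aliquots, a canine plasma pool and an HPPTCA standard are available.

All samples and calibrators will stand at room temperature between acidification and centrifugation, provisionally for five hours. Surplus CMQT derivatizes HPPTCA gradually during this interval, after which the response should persist for at least 48 hours. Injecting sooner would make HPPTCA depend on run order, which could mimic a diet effect. Cysteine changes very little and cannot show completion.

Because the timing derives from one laboratory and may differ in dog plasma, a pool preparation will first be injected hourly and on the next day. Its plateau will define the permitted injection window.

Each 50 µL aliquot will receive 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M TCEP. After 15 minutes it will receive 10 µL of 0.1 M CMQT, and five minutes later 10 µL of 3 M perchloric acid. Cooling, neutralization and reagent removal are prohibited during the hold.

Peak heights at 355 nm will be calibrated against the pool spiked with 1–100 µM HPPTCA, corrected for its native signal, before diets are compared.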